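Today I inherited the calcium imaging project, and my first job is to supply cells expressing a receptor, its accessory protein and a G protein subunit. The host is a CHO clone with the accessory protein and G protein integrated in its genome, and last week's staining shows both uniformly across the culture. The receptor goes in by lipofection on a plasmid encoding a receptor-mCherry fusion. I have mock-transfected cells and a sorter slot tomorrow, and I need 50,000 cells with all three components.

My first thought is whether red fluorescence can stand for three proteins. It could not if I were delivering three plasmids together, because transiently transfected cells often express only part of a mixture. I would then need a reporter on each plasmid and a gate requiring every color.

Here, though, two components are already expressed throughout the clone, as the staining shows. The only component whose presence depends on tomorrow's transfected sample is the receptor, and mCherry is attached directly to it. The ordinary red gate answers my question.

I will add a viability dye that is well separated from mCherry, gate on live singlets, and use the mock-transfected clone to place the red threshold. The share above that threshold is my estimate of the share with all three components. I will divide 50,000 by that share to find the minimum input, then bring at least twice as many cells to cover losses. After sorting, I will rerun a small aliquot for purity and plate the rest for imaging.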